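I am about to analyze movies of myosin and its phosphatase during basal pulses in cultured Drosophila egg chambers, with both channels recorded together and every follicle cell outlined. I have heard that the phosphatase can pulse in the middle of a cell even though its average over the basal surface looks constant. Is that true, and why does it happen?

Yes. Where myosin builds up, both the catalytic and regulatory subunits rise and fall with its period, about a minute later, while their basal averages change very little.

The likeliest reason is that the rest of the surface dims as the patch brightens, leaving the sum about the same. A less likely one is that the patch recruits from the cytoplasm, in an amount too slight to shift the average. The catalytic subunit does exchange with that pool, though exchange alone does not identify the source of a pulse.

You can examine this in your movies. Set a small medial region on the myosin patch, and compare its traces with the full basal averages after correcting for bleaching. Use that region for timing, with an inert fluorophore as a check on contraction and focus. Then sum the phosphatase signal inside the patch and, separately, over the remaining basal surface, from trough to peak. If the outside loses roughly what the inside gains, call it redistribution. Otherwise, describe it only as local enrichment.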